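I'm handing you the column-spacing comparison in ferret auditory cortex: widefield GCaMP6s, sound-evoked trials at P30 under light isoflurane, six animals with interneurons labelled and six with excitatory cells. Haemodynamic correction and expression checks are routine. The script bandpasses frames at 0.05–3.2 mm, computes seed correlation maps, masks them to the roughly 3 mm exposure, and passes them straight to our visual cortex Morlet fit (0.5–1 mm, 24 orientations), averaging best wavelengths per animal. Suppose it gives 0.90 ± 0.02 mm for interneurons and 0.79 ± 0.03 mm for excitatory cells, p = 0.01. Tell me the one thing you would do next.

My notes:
The difference is 0.11 mm, and I need to know what was measured before calling it spacing. Averaging per animal gives the right unit for the test. Haemodynamics and expression are covered. Isoflurane could affect the two cell classes differently, but both groups had it, so it mostly limits the conclusion to that state. GCaMP6s is slow, which matters little for a spatial comparison.

The fit bothers me more. It was built for visual cortex, where repeating modules are a reasonable starting assumption, and it returns a best wavelength whether or not anything repeats. Here the maps come from sound-evoked trials, so shared frequency tuning could produce a broad band or a smooth decline with distance. Every seed map also has a central peak by construction. A Morlet wavelet responds to a single peak, and nothing in this script asks whether there is a second one.

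The filter won't protect me, since it passes structure up to 3.2 mm, about the size of the whole exposure. Broad correlations survive, and masking gives them a sharp edge that the larger wavelets will often overlap. With the search confined to 0.5–1 mm, a mean of 0.90 could simply reflect many fits stuck at the ceiling. If interneuron signals are correlated over longer distances, they could score higher in every animal without having columns at all. Small errors and p = 0.01 would follow just as readily.

Widening the search might reveal a ceiling, but would still assign a wavelength to a lone blob. More animals would only sharpen the same ambiguous number.

So my next step is to run nonperiodic surrogates through the unchanged script, using random frames matched to each animal's smooth correlation falloff, noise, trial count and mask. If they reproduce the two values, the result is no evidence of different spacing. If the real maps clearly depart from them, periodicity becomes worth pursuing. I think the first outcome is more likely, and I'll hold the spacing claim until I know.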